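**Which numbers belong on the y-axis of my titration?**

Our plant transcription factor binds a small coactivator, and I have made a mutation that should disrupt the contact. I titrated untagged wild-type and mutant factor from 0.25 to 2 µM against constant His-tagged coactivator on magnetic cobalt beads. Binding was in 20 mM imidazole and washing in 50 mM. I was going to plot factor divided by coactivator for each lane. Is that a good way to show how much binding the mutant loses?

**Accepted answer**

First graph the coactivator band by itself against dose, including a sample with no factor. Under those washes some tagged protein may be lost, and binding can reduce that loss. If coactivator recovery climbs reproducibly with wild type alone, that supports binding, but it also means your ratio will pull the two curves together. The mechanism and frequency of this behavior are unsettled, which is why you need your own control.

For the main y-axis, use pmol of factor recovered with coactivator minus pmol recovered without it. You need that blank for both variants at all doses, standards for both proteins on the gel, and identical beads, washes and loading. If you want a per-coactivator number, divide by the amount you added. At each dose, the mutant value divided by the wild-type value gives relative binding.

Your proposed ratio is fine, after background subtraction, if coactivator recovery stays at the no-factor level across independent repeats. Don't extract a Kd from either plot. For confirmation, try capturing the factor on its DNA site.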